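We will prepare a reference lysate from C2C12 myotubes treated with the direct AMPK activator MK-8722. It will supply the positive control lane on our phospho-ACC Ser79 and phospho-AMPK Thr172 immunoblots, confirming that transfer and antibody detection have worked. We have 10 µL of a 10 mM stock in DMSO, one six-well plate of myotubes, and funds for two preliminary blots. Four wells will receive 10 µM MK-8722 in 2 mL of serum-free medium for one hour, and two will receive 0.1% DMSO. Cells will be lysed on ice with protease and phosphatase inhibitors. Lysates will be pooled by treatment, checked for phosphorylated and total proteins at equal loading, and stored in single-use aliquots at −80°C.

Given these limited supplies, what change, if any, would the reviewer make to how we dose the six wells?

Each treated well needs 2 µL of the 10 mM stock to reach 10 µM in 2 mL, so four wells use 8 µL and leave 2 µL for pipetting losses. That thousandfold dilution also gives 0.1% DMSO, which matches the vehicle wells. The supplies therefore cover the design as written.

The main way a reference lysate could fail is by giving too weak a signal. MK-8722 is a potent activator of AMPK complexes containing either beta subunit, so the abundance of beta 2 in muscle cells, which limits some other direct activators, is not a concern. An hour at 10 µM without serum should give strong phosphorylation, so the remaining question is whether the dose could be too high. A compound used well above its effective concentration may stress cells, and energy stress itself activates AMPK. If the aim were to study allosteric activation, that ambiguity would justify a titration. This lane only confirms transfer and detection, so phosphate added through either route serves equally well. A lower dose might even be less useful, since allosteric activation can raise ACC phosphorylation with little change at Thr172.

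Splitting the plate among doses would also leave less of one uniform lysate to store. Four pooled wells should supply many lanes, and the vehicle wells help identify the bands that respond. The planned check of phosphorylated and total proteins will show whether the batch is usable.

I would dose the six wells as proposed, with four receiving 10 µM MK-8722 and two receiving 0.1% DMSO for one hour.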